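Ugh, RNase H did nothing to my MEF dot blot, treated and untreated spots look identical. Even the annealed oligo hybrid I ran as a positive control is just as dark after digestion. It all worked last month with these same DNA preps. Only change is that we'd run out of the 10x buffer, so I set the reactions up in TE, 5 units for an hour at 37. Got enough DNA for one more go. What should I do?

It's almost certainly the TE. RNase H needs magnesium, and TE supplies none and chelates any traces with its EDTA. That explains why even the oligo hybrid survived, and your DNA preps are probably fine.

Get more buffer or make it. The usual 1x recipe is 50 mM Tris-HCl pH 8.3, 75 mM KCl, 3 mM MgCl2 and 10 mM DTT. The first-strand buffer from an M-MLV or SuperScript II or III kit is essentially the same once you add DTT, so you may have some in the freezer. If your DNA is stored in standard TE and makes up much of the reaction, add an extra 1 mM MgCl2 to cover the EDTA.

Before touching the last of your DNA, test the oligo hybrid alone. Set up one tube in proper buffer with enzyme and one without, incubate for an hour at 37°C, and blot them. The treated spot should all but disappear. If it doesn't, the enzyme has probably gone off, so get a fresh tube with its own buffer and repeat the test.

Once that works, digest the MEF DNA as you did last month. About 5 units per µg for one to two hours at 37°C is normally plenty. Give the untreated half the same buffer and incubation without enzyme, and run the oligo alongside again. If any of the failed reactions are left unspotted, you can rescue them by adding buffer to 1x, the extra magnesium and fresh enzyme, which may give you a spare attempt.

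Should the oligo clear but the MEF spots stay dark, suspect incomplete digestion or double-stranded RNA, which S9.6 also recognises. That's unlikely given last month's result, but hold back a little of each reaction so you can digest it longer or add RNase III without making new preps.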